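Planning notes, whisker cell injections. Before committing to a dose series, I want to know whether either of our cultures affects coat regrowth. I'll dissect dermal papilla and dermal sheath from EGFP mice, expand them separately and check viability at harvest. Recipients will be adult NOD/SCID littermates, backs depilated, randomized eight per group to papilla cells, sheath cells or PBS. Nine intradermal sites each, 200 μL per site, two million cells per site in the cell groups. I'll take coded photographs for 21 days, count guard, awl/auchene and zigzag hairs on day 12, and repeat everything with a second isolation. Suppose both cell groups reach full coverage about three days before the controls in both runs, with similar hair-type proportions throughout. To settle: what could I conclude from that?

I could conclude that both cultures speed coat regrowth in depilated NOD/SCID mice at this dose, by about three days, with no detectable shift in hair type. That would justify the dose series.

The comparison supports this because the mice are randomized littermates, the photographs are coded, and the result holds with a second isolation. Depilation, needle injury and skin distension can all influence the hair cycle, but the PBS group gets those too. I'll analyse by mouse, since nine sites on one back aren't independent.

Might any fibroblast-like cell do the same through secreted factors? It might, and similar results from papilla and sheath would fit that. It would matter if I were claiming a special property of follicle cells. My question, though, is whether these cultures affect regrowth, and an effect shared with other fibroblasts would still be an effect. PBS is the right control for that question.

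The unchanged proportions of guard, awl/auchene and zigzag hairs fit with existing host follicles producing their usual hairs sooner or faster. Earlier coverage doesn't itself show that new follicles formed, and the similar timing gives me no reason to prefer one culture yet.

If the result comes out this way, I'll take both cultures forward, stepping down from two million cells per site at constant volume, with days to full coverage as the main outcome.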